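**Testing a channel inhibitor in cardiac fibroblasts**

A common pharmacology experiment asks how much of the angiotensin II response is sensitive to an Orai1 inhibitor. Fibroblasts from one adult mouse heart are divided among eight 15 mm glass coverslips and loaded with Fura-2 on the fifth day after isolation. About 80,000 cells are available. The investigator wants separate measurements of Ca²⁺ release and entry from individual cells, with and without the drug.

It is tempting to spread the cells evenly so that each is easy to outline. However, within about five days, sparse fibroblasts on glass take on myofibroblast features, including α-smooth muscle actin (α-SMA). Their Ca²⁺ release weakens and entry can become undetectable, leaving nothing for the inhibitor to block.

The quantity to control is local density, N/(πd²/4), where N is the number of attached cells and d is the wetted diameter. Ten thousand cells yield about 60 cells/mm² over the entire coverslip, but about 500 in a 5 mm spot. Aim to exceed roughly 300.

1. Culture the non-myocyte fraction in a 25 cm² flask with 10% serum. Remove unattached material by changing the medium after two hours.
2. After 24 hours, detach the cells with about three minutes of trypsin. Wash, count, and resuspend them at 1,000 per µL.
3. Pipette 10 µL onto the middle of each dry coverslip. This is the decisive step, and the drop must not spread beyond about 6 mm.
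4. Leave the coverslips in a humidified incubator for one to two hours, guarding against drying. Then slowly add 1–2 mL of medium.
5. Substitute 0.01% bovine serum albumin for serum for at least the last 24 hours.
6. Choose fields well inside the patch. Where cells touch, measure a small region within each one.

Before testing the drug, count nuclei per area and stain a companion coverslip for α-SMA, which should be largely absent. Vehicle controls should give a brief peak to 100 nM angiotensin II in Ca²⁺-free solution, followed by a lower plateau in 2 mM Ca²⁺. Keep density and culture age equal between treatments.

The figure of 300 is a guide based on limited work in medium 199, and a density series will check it under other conditions. The association with α-SMA does not establish cause, and TGF-β can weaken responses even in a dense patch.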